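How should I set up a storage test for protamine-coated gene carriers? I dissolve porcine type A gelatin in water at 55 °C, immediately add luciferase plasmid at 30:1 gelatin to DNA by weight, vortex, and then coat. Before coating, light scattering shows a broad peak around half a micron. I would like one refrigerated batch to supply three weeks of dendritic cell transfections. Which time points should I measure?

Best answer: Remake the cores first, or you will be tracking poorly formed particles. Adding DNA to 55 °C gelatin can roughly double the diameter and greatly broaden the distribution.

Dissolve the gelatin hot, but bring both solutions to 37 °C before they meet. Add 100 µg/mL plasmid to an equal volume of 3 mg/mL gelatin and vortex at full speed for one minute. Look for 150–200 nm and a polydispersity index (PDI) near 0.2. If you miss that, screen ratios from 20:1 to 100:1 and choose one slightly off charge neutrality.

Heat becomes useful once the cores exist. Before coating, give them four cycles of 30 minutes at 55 °C and 5 minutes at 0 °C, which stabilizes them without a crosslinker. Cycled, coated particles can hold their size for weeks at 4 °C, whereas uncycled ones may grow within days.

The evidence covers few formulations, so measure your own diameter and PDI on days 0, 3, 7, 14 and 21. Check transfection against a fresh batch too, since stable size does not guarantee activity.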